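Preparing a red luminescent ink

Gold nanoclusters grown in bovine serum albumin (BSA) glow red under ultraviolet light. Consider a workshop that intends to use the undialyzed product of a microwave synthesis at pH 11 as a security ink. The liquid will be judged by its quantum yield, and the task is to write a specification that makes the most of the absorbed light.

A specification that says only "BSA" leaves brightness uncontrolled. With Sigma-Aldrich protein in this synthesis, the non-defatted ≥96% grade gives a quantum yield roughly 30% below that of the ≥98% grade. Demanding fatty-acid-free protein is also insufficient, since defatted BSA gives about a quarter higher yield once palmitic acid is supplied at six molecules per protein. For other suppliers, where the gain is untested, that ratio serves as a starting dose.

To prepare the liquid, use deoxygenated deionized water. Stir 1 mL each of 40 mg/mL BSA and 10 mM chloroauric acid vigorously for 90 seconds, then stir in 0.2 mL of 1 M sodium hydroxide for another 90. Microwave for 10 seconds at 150 W, rest for 20 minutes and store at 4 °C. On day four, measure the 650 nm band at 1 mg/mL protein against tryptophan (0.12), exciting at 280 nm.

Additive-free formulations call for non-defatted ≥98% BSA. For this ink, specify defatted ≥98% BSA, with 62 µL of 15 mg/mL palmitic acid in ethanol added per batch, before or immediately after synthesis.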